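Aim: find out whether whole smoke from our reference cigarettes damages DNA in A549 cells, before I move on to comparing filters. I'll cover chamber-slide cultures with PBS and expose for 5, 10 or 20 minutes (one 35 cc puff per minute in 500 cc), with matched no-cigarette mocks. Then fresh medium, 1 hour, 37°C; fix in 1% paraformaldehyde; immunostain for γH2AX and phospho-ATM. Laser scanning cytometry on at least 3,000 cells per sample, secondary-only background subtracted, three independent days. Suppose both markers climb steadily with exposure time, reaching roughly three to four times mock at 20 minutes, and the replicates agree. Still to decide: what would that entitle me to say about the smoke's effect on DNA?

I could say that whole smoke causes exposure-dependent DNA damage in A549 cells, as reported by ATM activation and H2AX phosphorylation. This is consistent with double-strand breaks, though the markers don't count breaks directly.

Both markers rise together on three independent days, and the mocks share the PBS and handling. Could apoptotic DNA fragmentation be raising them instead? It would have to be well under way by fixation, at most 80 minutes after the first puff. A549 cells generally need several hours or more to reach that stage, so it isn't a credible source of this rise. Go on to the filter comparison, using this exposure series as the reference.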